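# Placing ALPS regions when fibres may cross

## What colour FA hides

The index for diffusion along the perivascular space (ALPS) depends on where you place its regions of interest (ROIs). In healthy older adults and early Parkinson's disease, ordinary placement on colour fractional anisotropy (FA) maps gives values about 0.1 higher than placement that avoids strongly unequal radial diffusion. Mean FA barely differs, so it gives no warning.

With x running left–right, in projection and association fibres:

ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

A minority of left–right fibres can raise Dxx without changing a voxel's hue. For crossing fraction f in both ROIs, and one shared radial diffusivity:

measured ALPS = true ALPS + f × (r − true ALPS).

Here r is the crossing fibres' axial diffusivity divided by radial diffusivity. Halve f if only one ROI is affected. Crossings inflate the index whenever r exceeds true ALPS, so a lower index can reflect fewer crossings and need not mean impaired glymphatic function.

## Placing ROIs on two maps

1. Fit tensors to b = 1000 s/mm² data with 2 mm voxels.
2. Copy the colour FA map and black out voxels where λ2/λ3, the middle eigenvalue divided by the smallest, exceeds 1.8. This empirical cutoff can miss sparse crossings and those shallower than about 50°.
3. Blinded to diagnosis, place a 2 × 2 voxel ROI in each hemisphere's projection (blue) and association (green) fibres, level with the lateral ventricle body.
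4. Do this on both maps, avoiding black voxels on the masked one.

## What the drop means

Masked values usually vary somewhat less between people, and group differences can weaken. Expect little drop in progressive supranuclear palsy, so do not assume it cancels between groups.

Crossings may explain the drop, but this has not been shown. Because λ2/λ3 nearly duplicates ALPS in these tracts, avoiding high ratios tends to lower the index whatever their source, and could discard real perivascular signal. Better accuracy or repeatability is not established.

This behaviour is known for small manual ROIs on one 3T protocol. Other protocols, automated ROIs and heavy white matter disease are untested.

## Choosing the primary index

Count blacked-out voxels in ordinary ROIs by group. If almost none appear, keep ordinary placement. Otherwise, report both indices and fit a multi-fibre model to a few scans, ideally at higher b. If left–right fibres concentrate in those voxels, prefer masked ROIs. If not, or if you cannot check, report the masked index as a sensitivity analysis.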